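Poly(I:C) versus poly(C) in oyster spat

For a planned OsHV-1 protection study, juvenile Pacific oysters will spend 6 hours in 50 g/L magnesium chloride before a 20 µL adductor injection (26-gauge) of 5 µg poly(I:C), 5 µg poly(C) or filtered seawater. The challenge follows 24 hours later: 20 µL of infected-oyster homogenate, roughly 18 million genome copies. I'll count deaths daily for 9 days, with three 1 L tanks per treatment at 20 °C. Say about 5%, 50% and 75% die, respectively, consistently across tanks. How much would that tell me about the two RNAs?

The seawater group sets the baseline, and 75% mortality shows a challenge severe enough to reveal protection. Against that, 5% mortality with poly(I:C) is about 93% relative protection, and 50% with poly(C) is about 33%.

Could the long anaesthesia and two injections be distorting those figures? Handling can kill spat or alter their defences, but all three groups get the same magnesium chloride exposure, needle and volumes. The poly(I:C) group also goes through everything and loses only 5%, so handling alone can account for very few deaths. It cannot plausibly produce gaps of 25 and 70 percentage points.

Oysters sharing a tank can infect one another, so the tank is the unit of replication. With three consistent tanks per treatment, the large poly(I:C) effect would be convincing. The smaller poly(C) effect would also be credible if its tanks separate clearly from the controls, though its size would be less precise. Report each tank's mortality and use a survival model that accounts for tank. The daily counts will show whether deaths have levelled off by day 9 or are merely delayed.

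The ranking makes biological sense. Poly(I:C) mimics double-stranded viral RNA and strongly induces the oyster's interferon-like antiviral response, which has had a day to develop before the virus arrives. Poly(C) is single-stranded and should be a weaker trigger. Since both are given at the same mass, simply injecting RNA cannot explain the advantage of poly(I:C). They also differ in base composition, so the result fits recognition of the duplex without isolating that feature as the cause.

You would have good evidence that, at 5 µg given 24 hours before challenge, poly(I:C) protects almost completely against OsHV-1 mortality over nine days, while poly(C) gives modest, partial protection. Poly(I:C) is clearly the better priming agent, and poly(C) should be regarded as a weakly active comparator.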